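A histologist seeing few neurons after Golgi-Cox staining would assume that the metal salts needed more warmth to penetrate. From my reading, that makes matters worse in unfixed, thawed human brain. The warm tissue digests itself, probably ahead of the stain, so sparse staining can really mean decay.

Sediment microbiologists can be caught from the other side. They poison samples and store them, yet metabolism sometimes persists, for unknown reasons, turning labelled substrate into extra carbon dioxide. One field loses starting material and the other gains product, both because the sample stayed active while it waited.

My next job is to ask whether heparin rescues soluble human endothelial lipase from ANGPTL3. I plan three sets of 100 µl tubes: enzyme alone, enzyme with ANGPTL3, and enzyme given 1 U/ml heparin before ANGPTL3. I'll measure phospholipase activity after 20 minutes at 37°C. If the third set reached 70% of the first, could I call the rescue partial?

My tubes also get an interval in which to change on their own, and I would be assigning all the difference to ANGPTL3. Active lipase is my equivalent of the disappearing neurons. Neither example predicts heparin's influence, but this dose is known to bring the half-life down from about 25 minutes to 15, mechanism unknown. At 20 minutes that leaves 40% against 57%, a ratio near 70%. I could be calling a complete rescue partial.

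I can't escape into the cold, where ANGPTL3 works poorly. Since heparin accelerates decay even when it fully blocks inhibition, I need a fourth set containing enzyme and heparin alone. I'll sample all four at 0, 5, 10, 20, 30 and 60 minutes. With complete rescue, the two heparin curves should overlap and fall faster than untreated enzyme. I'll claim residual inhibition only if ANGPTL3 lowers activity beneath the heparin baseline at the same time point.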